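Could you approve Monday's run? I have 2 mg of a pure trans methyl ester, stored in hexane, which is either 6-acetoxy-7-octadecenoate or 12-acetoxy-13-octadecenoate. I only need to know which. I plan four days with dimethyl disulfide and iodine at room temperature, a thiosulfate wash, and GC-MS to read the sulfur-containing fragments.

Your reagent has more than one group to act on, and a derivatization that rearranges its target misleads when different candidates converge on the same products. Allylic acetates like yours give mainly two mono(methylthio) alkenes, with sulfur at either end of the three-carbon unit, and less tris(methylthio) product. Free allylic alcohols mainly add normally, though acid hydrolysis then leaves mostly thioethers too.

However, the scrambling stays within that unit. Yours is either C6–C8 or C12–C14, so the candidates cannot converge.

Run it as written. Cleavage beside sulfur in the products of mass 342 will give m/z 201 and 227 for the first candidate, or 143 and 285 for the second.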